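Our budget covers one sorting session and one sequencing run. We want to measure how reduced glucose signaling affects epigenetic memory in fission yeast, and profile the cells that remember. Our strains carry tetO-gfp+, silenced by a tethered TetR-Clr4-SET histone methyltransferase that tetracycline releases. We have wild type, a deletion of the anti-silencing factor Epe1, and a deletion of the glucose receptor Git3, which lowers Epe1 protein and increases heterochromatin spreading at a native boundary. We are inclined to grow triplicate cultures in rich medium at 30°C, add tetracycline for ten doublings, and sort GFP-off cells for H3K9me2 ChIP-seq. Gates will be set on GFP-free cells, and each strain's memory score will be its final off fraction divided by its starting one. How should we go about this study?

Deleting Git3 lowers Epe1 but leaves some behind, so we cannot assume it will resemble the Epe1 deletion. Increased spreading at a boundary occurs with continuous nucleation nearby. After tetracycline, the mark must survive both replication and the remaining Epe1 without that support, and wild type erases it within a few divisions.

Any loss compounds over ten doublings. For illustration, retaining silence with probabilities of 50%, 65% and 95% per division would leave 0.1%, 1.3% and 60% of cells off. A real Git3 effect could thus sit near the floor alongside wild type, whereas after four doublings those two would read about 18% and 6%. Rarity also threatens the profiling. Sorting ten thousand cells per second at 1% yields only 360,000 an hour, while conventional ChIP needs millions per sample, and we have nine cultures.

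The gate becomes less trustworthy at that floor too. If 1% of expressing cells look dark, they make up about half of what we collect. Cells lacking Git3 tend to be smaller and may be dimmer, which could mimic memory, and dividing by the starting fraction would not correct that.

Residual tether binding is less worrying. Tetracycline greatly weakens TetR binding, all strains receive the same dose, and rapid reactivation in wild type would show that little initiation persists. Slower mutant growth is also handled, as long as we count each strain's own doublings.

Those retention figures, however, take for granted that there is a fully silent state to inherit. Our only evidence for the Git3 mutant comes from a native boundary. Does it also hold at the tethered reporter?

The stated facts would lead us to guess yes. Experimental evidence suggests otherwise, in a way we could not have predicted: losing Git3 tends to weaken reporter silencing while the tether is still bound. The observation is thinly supported and unexplained, but it would mean comparing decay from different chromatin states, which dividing by the starting fraction cannot equalize.

We should make sorting and sequencing conditional on a cheap cytometry pilot, beginning with untreated, size-matched cells of all three strains. We think it more likely than not that the Git3 mutant will start less silent. In that case we should report the defect and leave its inheritance unresolved, without profiling its dark cells as cells that remember. Only strains with matching baselines should proceed, sorted at a time when the pilot shows enough off cells remain.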